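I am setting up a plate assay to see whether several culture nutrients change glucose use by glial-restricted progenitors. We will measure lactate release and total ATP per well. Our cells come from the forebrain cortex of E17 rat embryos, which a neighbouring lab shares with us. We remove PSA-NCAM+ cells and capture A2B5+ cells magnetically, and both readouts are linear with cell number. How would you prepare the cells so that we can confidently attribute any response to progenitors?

Most people would start by adding a second column or narrowing a FACS gate. Either can improve the reported purity while leaving you with mostly neurons, because postmitotic neurons in this region are also A2B5+/PSA-NCAM−. Expect them to account for close to 80% even at E15, and do not count on better at E17. Their ATP and lactate would be mixed into every reading.

The essential change is a selective growth period before the assay.

1. Ask for E15 embryos if possible. Whichever age you use, perform your usual separation and immunostain a portion for βIII-tubulin. Plan your plates around this estimate: progenitors = recovered cells × βIII-tubulin-negative fraction.
2. Put the cells on fibronectin/laminin in DMEM/F12 with N2-type supplements and 10 ng/mL bFGF at 37°C. Exclude serum, or you will generate astrocytes. With PDGF-AA replacing bFGF, neurons persist and progenitors all but vanish.
3. Passage twice over about seven days, carrying forward only attached cells. Neurons are lost because they hold on weakly and survive badly under these conditions.
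4. Score 300 cells from a matching well for βIII-tubulin. A count of zero supports less than about 1% contamination at 95% confidence. Otherwise, consider passaging again.
5. Confirm that A2B5, nestin and Sox2 are present and that Olig2, PDGFRα, NG2, O4, CD44 and GFAP are absent.
6. Test lineage restriction with three six-day treatments. Look for GalC+ oligodendrocytes in 1 ng/mL PDGF-AA plus T3 and T4 (about 45–50 nM each), and GFAP+ astrocytes in 2% fetal bovine serum. In 10 ng/mL NT-3 plus 100 nM retinoic acid, unsorted cells should form neurons and yours should not.
7. Seed assay plates at the same culture age and passage every time.

The method has had little validation, so let these checks decide whether it works at E17. Your conclusions will apply to culture-expanded cells, whose metabolism may differ from that in the embryo.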